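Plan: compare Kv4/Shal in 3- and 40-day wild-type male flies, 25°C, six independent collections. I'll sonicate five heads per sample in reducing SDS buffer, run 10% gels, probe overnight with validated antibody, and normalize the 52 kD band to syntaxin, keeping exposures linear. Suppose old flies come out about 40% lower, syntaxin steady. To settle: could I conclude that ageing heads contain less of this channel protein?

We are measuring Shal at 52 kD relative to syntaxin, so let us ask what age could change besides the amount of channel.

One possibility is that old channel protein aggregates and runs higher or stays in the well. Syntaxin would not correct for a loss specific to Shal. But to explain the whole result, about two fifths of the channel would have to enter forms that survive both sonication and reducing SDS, and do so only in old flies. Ageing heads do accumulate insoluble protein, but much of what resists mild detergent dissolves in SDS, and we are lysing whole heads directly in it. Membrane proteins can also aggregate on heating, but identical handling should affect both ages similarly. We have no particular reason to expect an age-specific loss this large, and a look at the upper lane on the same blot would reveal an obvious smear.

We should also consider the denominator. A 40% fall in the ratio could arise if syntaxin rose by about two thirds, but it is steady with the same number of heads per sample. That also argues against poorer general extraction or wholesale loss of neural tissue in the old flies. The validated antibody and linear exposures let us treat the band difference as quantitative.

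So yes, if the drop holds across the six collections, we can reasonably conclude that 40-day male heads contain about 40% less Shal protein than 3-day heads. That describes abundance in the whole head, leaving open which neurons lose it and whether their potassium currents fall.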